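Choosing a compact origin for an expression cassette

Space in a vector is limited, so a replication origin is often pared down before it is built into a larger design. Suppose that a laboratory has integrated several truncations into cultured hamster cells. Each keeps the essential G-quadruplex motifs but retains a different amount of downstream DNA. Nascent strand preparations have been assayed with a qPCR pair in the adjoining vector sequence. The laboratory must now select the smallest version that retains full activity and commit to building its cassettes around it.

The selection should wait until the candidates have been measured equally far from their motifs. An amplicon reports the height of the nascent strand peak at one position, and truncation brings a fixed vector amplicon closer to the motifs. Even with strands a kilobase long, a displacement below 200 bp can change the reading about twofold. A truncation that has lost half its activity could thus appear intact and be carried into every later cassette.

First, define zero as the 3′ end of the last essential motif, counting downstream along the G-rich strand. Next, choose a distance D at which every candidate permits an insert-specific amplicon. About 330 bp is a reasonable starting point rather than a known optimum. For a candidate with L bp between motif and vector, place the amplicon midpoint D − L bp into the vector, to within about 20 bp. Candidates retaining 230 and 50 bp would need midpoints at 100 and 280 bp, respectively. Only candidates with the same spacing can share a pair for this comparison.

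Calibrate each pair against genomic DNA from the line being tested to control for efficiency. Express enrichment relative to a strong endogenous origin in the same preparation, allow for copy number, and determine background about 5 kb away. Then apply every pair to every candidate containing its target, using at least two independent clones, and plot enrichment against distance from the motif.

Choose the smallest candidate whose profile overlaps that of the full-length origin. One that falls consistently below it at several matched distances has probably lost activity. A displaced or broader profile may mean that initiation is no longer anchored to the motifs, and it cannot be ranked at one point. Replication timing offers a second opinion, though promoter changes can affect timing with little effect on nascent strands.

The original readings cannot be rescued by halving them. Evidence for the twofold figure is narrow, and the laboratory's own profiles must show the slope at its origin.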